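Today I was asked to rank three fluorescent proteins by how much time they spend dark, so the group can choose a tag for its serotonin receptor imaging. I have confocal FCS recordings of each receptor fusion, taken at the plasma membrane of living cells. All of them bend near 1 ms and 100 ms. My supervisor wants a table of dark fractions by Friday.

My first instinct is to read darkness from the millisecond amplitude. But intact receptors moving on internal membranes could produce that bend, so I might penalize a tag for its location. I'll separate 2D and 3D motion from microsecond flicker, using the calibrated focal shape s:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

Then I'll remeasure each fusion at double the pinhole diameter. If the bend moves later, only T enters my table. Otherwise, that bend counts as photophysics too.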